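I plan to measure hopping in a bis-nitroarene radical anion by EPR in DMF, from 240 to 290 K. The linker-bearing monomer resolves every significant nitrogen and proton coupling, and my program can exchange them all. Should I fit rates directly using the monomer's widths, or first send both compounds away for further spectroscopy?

Holding a monomer property constant in a dimer is worth questioning, because the free parameter inherits any mistake. Flavoprotein radicals get undercounted when a fit ignores how a binding partner changes their absorbance.

With hopping, the trouble requires couplings buried in the line width. Exchange averages them while the simulation holds them still, which probably inflates the rate. In porphyrin dimers, that means measuring the protons by ENDOR and refitting the width.

Your significant couplings are all resolved and exchanged, so your width is already the residual one, and ENDOR is unnecessary. Fit directly. Fix the monomer's width at each temperature, and vary only the rate.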